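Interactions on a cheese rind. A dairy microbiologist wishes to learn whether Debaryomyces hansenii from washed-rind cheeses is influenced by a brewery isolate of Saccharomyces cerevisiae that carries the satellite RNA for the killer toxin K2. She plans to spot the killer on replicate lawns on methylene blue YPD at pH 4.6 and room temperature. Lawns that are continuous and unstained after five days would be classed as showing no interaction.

A killer assay becomes visible when a secreted product spreads through the agar and stops or kills nearby cells. Stopped growth leaves a clearing, and dead cells stain blue. A reaction that leaves cells alive and growing need give neither.

Such a reaction occurs in Kodamaea ohmeri LESF 1474 beside S. cerevisiae DSM-70459, which makes the toxin Klus. On this medium, the lawn develops a late white halo enriched in elongated cells, without detectable killing, and the halo depends on the satellite RNA encoding Klus. That finding does not predict what Debaryomyces will do with K2. However, a comparable response would be misclassified under this plan, and keeping plates costs almost nothing.

1. Record clearing and staining on day five, and continue incubating.
2. Score white rings in their own column. Use the Kodamaea pair as a positive control to choose the last day, or, lacking it, start with inspections every two days for two weeks.
3. Where no ring develops, write "no killing or halo by day N; cell shape not assessed."
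4. Where one develops, sample it and distant lawn on each replicate plate. Count elongated and normal cells in a counting chamber. A larger elongated share in the ring separates a shape change from thick growth.
5. Adjust both samples to 1,000 cells/mL, plate 100 µL on YPD, and compare colony counts after three days. This is necessary because halos occur both with and without killing.
6. Obtain a toxin-free derivative. Growth on YPD with 5.0 µM cycloheximide cures the Klus producer and is the first thing to try on this isolate. Confirm loss of the satellite RNA and of killing on a sensitive lawn.
7. Spot parent and derivative side by side. If both produce rings, do not credit K2. If only the parent does, report a satellite-dependent response.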